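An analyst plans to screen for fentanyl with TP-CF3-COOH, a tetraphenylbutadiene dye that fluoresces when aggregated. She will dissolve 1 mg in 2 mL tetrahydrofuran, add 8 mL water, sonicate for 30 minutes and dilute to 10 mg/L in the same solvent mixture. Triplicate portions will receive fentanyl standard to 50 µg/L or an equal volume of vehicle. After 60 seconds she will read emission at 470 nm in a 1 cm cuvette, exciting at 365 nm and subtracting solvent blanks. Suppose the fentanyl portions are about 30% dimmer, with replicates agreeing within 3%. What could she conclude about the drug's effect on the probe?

I picture a dye molecule dissolved in tetrahydrofuran until the water arrives and drives it into an aggregate, where its rings stop rotating freely and it becomes bright. After sonication it is diluted into the same 80% water mixture, so it should remain largely aggregated. Adding the standard could loosen its packing by changing the solvent, but its counterpart in the vehicle portion gets the same disturbance and the same 60 second wait. Neither has much time to settle.

Could fentanyl simply shade it, or intercept its emission? At 50 µg/L the drug is about 0.15 µM, and its isolated phenyl rings absorb near 260 nm and below, with essentially nothing at 365 or 470 nm. A 30% loss would need a combined absorbance of roughly 0.3 across the cuvette. Even granting an unrealistic absorption coefficient of 10,000 per molar per centimetre, I get only 0.0015, so I can dismiss an inner filter effect.

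During that last minute, the aggregates meet roughly one drug molecule per hundred dye molecules. Each would have to affect many emitters, which is plausible where excitation can migrate through a particle or surface binding can alter its packing.

I would conclude that fentanyl really does reduce the probe's emission under these conditions, by about 30% within a minute, well beyond the replicate scatter. She can report that as quenching, although intensity alone won't tell her whether the drug deactivates the excited dye or rearranges the aggregates, or whether other drugs do the same.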